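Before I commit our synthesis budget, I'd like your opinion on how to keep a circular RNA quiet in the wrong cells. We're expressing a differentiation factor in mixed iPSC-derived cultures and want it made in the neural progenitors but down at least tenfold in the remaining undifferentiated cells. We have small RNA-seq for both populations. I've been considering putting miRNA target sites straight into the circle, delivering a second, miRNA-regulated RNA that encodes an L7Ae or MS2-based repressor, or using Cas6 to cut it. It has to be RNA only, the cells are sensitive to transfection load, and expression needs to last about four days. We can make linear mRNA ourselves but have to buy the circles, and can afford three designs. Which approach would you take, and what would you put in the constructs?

I would put the miRNA sites straight into the circle. Fully complementary sites let AGO2 slice it, after which exonucleases finish the job, and there is no extra RNA to deliver. L7Ae, MS2 and Cas6 systems add load, and their linear mRNA may fade before day four. They would also need a progenitor-specific miRNA to switch the repressor off. If you do try MS2, fuse the coat protein to CNOT7 or DCP1A, either of which can repress a hairpin-bearing circle roughly tenfold despite its lack of a cap or tail. That may not carry over to your cells or IRES, so titrate against a reporter circle first.

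Choose miRNAs that are highly abundant in your undifferentiated cells and nearly absent from the progenitors. The miR-302/367 cluster is the obvious candidate, but check your data because early progenitors can retain it. First screen three or four candidates in homemade linear reporters, reading by flow cytometry with a cotransfected colour and a pluripotency marker.

Then order one circle with four perfect sites for the best miRNA, one with two sites each for the best two, and a control with seed-mutated sites. Place them after the stop codon with short unstructured spacers, well clear of the IRES. CVB3 is a reasonable IRES to start with. Tag the factor if you cannot stain for it, and specify high purity, since contaminants provoke innate responses.

Measure both populations at about 8 hours and daily through day four. Tenfold is plausible, but protein can be made before slicing and high doses can saturate the miRNA. If it leaks, lower the dose first. Should that fall short, deplete TRA-1-60-positive cells before transfection.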